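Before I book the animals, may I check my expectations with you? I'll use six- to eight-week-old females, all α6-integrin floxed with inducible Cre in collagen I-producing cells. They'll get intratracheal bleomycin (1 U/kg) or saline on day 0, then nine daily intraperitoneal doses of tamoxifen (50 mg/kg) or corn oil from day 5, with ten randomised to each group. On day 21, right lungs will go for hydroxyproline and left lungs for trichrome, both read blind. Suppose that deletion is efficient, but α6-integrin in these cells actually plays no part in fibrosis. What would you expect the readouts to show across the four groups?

Let's draw the four groups and ask what separates the two bleomycin arms. Genotype, sex, injections and oil are shared, so their effects should cancel. Deletion does nothing by assumption, which leaves tamoxifen itself and activated Cre.

Tamoxifen deserves thought because it alters oestrogen signalling, can dampen TGF-β responses, and is given on days 5–13 as scarring begins. How much would it have to do? If bleomycin roughly doubles hydroxyproline, we would need to lose something like a third to a half of that excess to see a clear difference with ten mice per group. Bleomycin fibrosis ordinarily develops robustly through induction courses like this, so a smaller shift is more likely. Activated Cre can also stress dividing cells, but it would have to disable a substantial share of the fibroblasts to prevent scarring, and we have no particular reason to expect that.

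So we expect both saline groups to show baseline hydroxyproline and normal architecture, with blue staining mainly around airways and vessels. Both bleomycin groups should show raised hydroxyproline, roughly 1.5 to 2 times baseline, and patchy collagen-rich scars, with no convincing difference between tamoxifen and oil. In other words, we get a bleomycin effect and no appreciable interaction. If protection did appear, we would want tamoxifen-treated Cre-positive mice without floxed alleles before crediting it to α6-integrin.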